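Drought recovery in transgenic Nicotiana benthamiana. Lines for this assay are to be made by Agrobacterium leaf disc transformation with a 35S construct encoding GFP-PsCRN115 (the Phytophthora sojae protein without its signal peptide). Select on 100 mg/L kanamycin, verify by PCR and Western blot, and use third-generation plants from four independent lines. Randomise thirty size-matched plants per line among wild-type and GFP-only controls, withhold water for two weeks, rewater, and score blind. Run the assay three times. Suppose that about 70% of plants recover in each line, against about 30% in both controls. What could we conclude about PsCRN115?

The first comparison is between the effect and the background variation. Recovery of 70% against 30% means about 63 against 27 survivors per 90 plants, a 40-point gap with a standard error of roughly seven points. An insertion effect or tissue-culture mutation could produce that in one line, but is very unlikely to do so equally in four. The GFP-only plants match wild type, so transformation, the marker and GFP contribute little.

The next question is when the water runs out. As a rough estimate, a small pot holds 150 to 250 mL of available water and a plant initially uses 20 to 40 mL daily. The supply would last about a week, somewhat longer as stomata close, leaving several days of severe stress. A plant using a quarter less water would gain two or three days, which could be enough to change survival. Stunted transgenics could therefore look tolerant simply by being small, but size matching makes a leaf-area difference of that magnitude unlikely. Lower water use at equal size, through tighter stomatal control for example, would be a real effect of the protein and a possible explanation of the result.

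The assay also has room to respond in both directions. With 30% of controls recovering, the drought is severe enough to discriminate without killing everything, and scoring after rewatering separates survival from temporary wilting.

The supported conclusion is that constitutive expression of PsCRN115, as a GFP fusion, improves recovery of N. benthamiana after two weeks without water, from about 30% to 70%, or roughly 2.3-fold. Whether the plants conserve water or better withstand dehydration remains open, and weighing pots during drying would help distinguish these. The result does not establish the protein's role during soybean infection.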